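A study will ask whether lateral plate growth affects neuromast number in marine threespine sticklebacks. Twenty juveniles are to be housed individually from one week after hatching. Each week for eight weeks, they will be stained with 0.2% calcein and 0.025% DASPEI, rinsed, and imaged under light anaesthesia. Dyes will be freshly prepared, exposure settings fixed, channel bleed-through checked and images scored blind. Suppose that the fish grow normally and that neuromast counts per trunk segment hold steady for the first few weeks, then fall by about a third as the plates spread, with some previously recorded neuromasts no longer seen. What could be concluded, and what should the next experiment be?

A neuromast that is no longer seen has stopped giving a detectable DASPEI signal. Is that the same as being gone? The dye must reach hair cells and accumulate in their active mitochondria, so a covered organ, an injured organ and an absent organ could all receive the same score.

Fresh dyes and fixed exposures make technical drift unlikely, blind scoring limits expectation, and the bleed-through check addresses confusion between channels. Growth could spread neuromasts apart, but would not reduce counts per anatomical segment or erase recorded ones. Normal growth argues against general illness, though it says little about hair cells.

Is a fish at week eight optically and chemically equivalent to one at week one? Its skin is thicker and bone now surrounds some organs, which may change dye access or visibility. It has also had seven previous rounds of staining and anaesthesia. Calcein binds calcium, on which hair cell tip links depend, and repeated illumination of a mitochondrial dye may cause injury. Early stable counts do not exclude damage that accumulates or begins at a later stage.

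Would losses confined to plated segments settle it? They would be suggestive, but calcein concentrates in those very plates, so local dye effects could follow the same pattern. Since every fish has the same treatment history, plate growth, age and cumulative exposure all advance together.

The supportable conclusion is therefore that detectable neuromasts declined as plates spread in repeatedly stained fish. Neither actual loss nor a causal role for plates is established.

Next, I would rear siblings under identical housing, assigning them to weekly staining or to a single staining at the final age, then fix both groups and count neuromasts by hair cell immunolabelling, sectioning through plated regions. Include some siblings fixed before plate spread as a baseline. If the organs persist, the decline reflects detection. If they are missing only after weekly staining, the procedure is responsible. If both groups lose them, the loss is developmental, and manipulating plate formation becomes worthwhile.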